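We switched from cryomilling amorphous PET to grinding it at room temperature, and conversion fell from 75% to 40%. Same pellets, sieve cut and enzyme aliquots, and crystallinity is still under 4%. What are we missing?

Probably rigid amorphous PET. Frictional heat may convert the mobile amorphous fraction, which enzymes attack readily, into this resistant form without raising crystallinity.

Compare the glass transition step height (ΔCp) of both powders and unground pellets in triplicate first DSC heating scans. Keep any relaxation peak, which can signal ageing, out of the baselines. The mobile fraction is ΔCp divided by 0.405 J/(g·K), and whatever is neither mobile nor crystalline is rigid. A drop in mobile fraction beyond replicate scatter supports this cause, though DSC can miss damage confined to the surface.

You may also have lost surface area. Cryomilling gives rough particles with plenty of fines, whereas warm grinding gives smoother, denser ones that pass the same sieve. Compare both powders under a microscope, then digest a narrow cut, say 150 to 250 µm, of each. If the gap closes, it was the fines. If it persists, suspect texture or heat damage.

The surest fix is to cryomill fresh pellets prefrozen in liquid nitrogen, since regrinding may not rescue this batch. Otherwise, grind in short bursts with dry ice in a vented mill and take a finer cut.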